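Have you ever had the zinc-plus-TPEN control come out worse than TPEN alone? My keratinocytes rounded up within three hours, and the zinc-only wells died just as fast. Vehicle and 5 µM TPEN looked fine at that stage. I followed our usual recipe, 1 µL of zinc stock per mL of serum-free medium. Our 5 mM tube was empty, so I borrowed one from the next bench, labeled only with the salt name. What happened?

Most likely the borrowed stock was much stronger than 5 mM. Your recipe should give 5 µM zinc, but a 100 mM or 1 M stock would give 100 µM or 1 mM. That would swamp 5 µM TPEN and can kill quickly without serum to bind it, explaining why both zinc conditions died. I have no bench experience of my own, but that pattern points firmly at the tube.

1. Ask its owner for the concentration, exact salt and solvent. If nobody knows, a zincon assay or ICP measurement will give you the concentration.
2. Check whether it was made in strong acid, the next likeliest problem, by measuring the pH of freshly dosed medium. Also make sure it isn't zinc pyrithione, an ionophore that is toxic at low micromolar doses.
3. Make your own 5 mM stock with 14.4 mg zinc sulfate heptahydrate in 10 mL water, then filter sterilize. Avoid PBS, which precipitates zinc.
4. Repeat vehicle, TPEN, zinc and premixed zinc plus TPEN, all at 5 µM. Add wells with the borrowed stock at 1:1,000, 1:10,000 and 1:100,000, and look at three hours.

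If only the borrowed stock kills, carry on with yours and disregard the failed rescue. If fresh zinc also kills, check your pipette and titrate from 1 to 10 µM.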